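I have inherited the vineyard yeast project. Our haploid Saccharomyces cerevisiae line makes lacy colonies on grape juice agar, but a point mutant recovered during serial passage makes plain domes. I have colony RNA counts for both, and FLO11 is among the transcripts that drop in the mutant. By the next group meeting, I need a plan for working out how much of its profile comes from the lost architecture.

The standard move would be to flatten the parent by knocking out FLO11, but that could badly inflate my answer. The knockout shifts many transcripts and even lowers the upstream regulators TEC1 and MGA1, apparently through feedback. My mutant is already low in FLO11, so the two could agree even if architecture hardly matters.

I need a plain dome that still expresses FLO11. I will delete the cell wall gene CIS3 and keep flo11Δ as a separate probe, making two independent isolates of each. I cannot assume that cis3Δ works on grape juice, since the evidence covers one background on rich medium. I will check its shape and FLO11 level, and try other structural genes if it stays lacy.

Then I will sequence everything together and plot each deletion's log2 fold changes against the mutant's, all relative to the parent. I must compare magnitudes among the strongest responders, because overall correlations can look alike. The quietest equally smooth strain gives my estimate for architecture. Anything shared only with flo11Δ goes down as consistent with reduced Flo11.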